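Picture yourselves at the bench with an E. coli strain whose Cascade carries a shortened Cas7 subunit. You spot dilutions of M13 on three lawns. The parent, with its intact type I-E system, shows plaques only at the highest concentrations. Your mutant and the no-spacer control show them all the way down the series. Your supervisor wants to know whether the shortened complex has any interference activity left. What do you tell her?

Tell her you cannot know yet. Plaques can hide weak interference completely, probably because successive infections overrun it. Stopping a plasmid takes success in just one cell, so transformation can reveal more despite the parent's smaller effect.

Induce all three strains, then make them competent, in three independent batches. Introduce empty vector, a target with a functional PAM, and a seed-mismatched escape target. Take log10(empty/target efficiency) and subtract the no-spacer value. Reproducible loss of only the target means activity. Few variants support this advantage, so verify it with a known weakened control.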